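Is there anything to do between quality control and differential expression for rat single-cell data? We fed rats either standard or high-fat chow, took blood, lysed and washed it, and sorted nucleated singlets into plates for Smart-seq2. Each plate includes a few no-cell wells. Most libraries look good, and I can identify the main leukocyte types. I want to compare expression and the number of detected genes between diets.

Yes, measure red-cell carryover, and expect it to be common. Your gate confirms a nucleus but cannot rule out a red cell or reticulocyte beside it. Their mRNA is mostly globin, and the leukocyte gets the well through quality control. Even well-washed mouse blood can give globin in roughly four wells out of ten. Evidence for that figure is slim, so establish the rate in your rats.

1. Find the adult alpha- and beta-globin genes in your rat annotation. For each well, take log(normalised counts per million + 1) for each gene and average the values. Also divide globin counts by total counts.
2. Draw histograms of the score and of each gene. A peak near zero plus higher peaks where the genes rise together suggests co-sorted cells. A uniform level that also appears in your no-cell wells points to ambient RNA.
3. Split the wells into tiers at your own valleys, since depth and scaling move the peaks. If the distribution has no valleys, use the continuous score. Do not read tiers as numbers of red cells, because maturity could also explain them.
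4. Keep every well with a clear leukocyte identity and adequate non-globin depth. Globin does not make a lymphocyte erythroid, and removing all positives could sacrifice a large part of your experiment.
5. Put the tier into both of your tests. Within each cell type, you could fit outcome ~ diet + tier, with a random effect for rat. This is the central step, because reads spent on globin are lost to other genes, and uneven carryover can resemble a diet effect.
6. Count the tiers by rat, plate and diet, and make sure your clusters do not follow them. How much adjustment helps is not established, so check that your main findings hold in globin-free wells alone.

Before another large sort, you could pilot an exclusion gate using a rat erythroid marker and see whether it reduces carryover.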